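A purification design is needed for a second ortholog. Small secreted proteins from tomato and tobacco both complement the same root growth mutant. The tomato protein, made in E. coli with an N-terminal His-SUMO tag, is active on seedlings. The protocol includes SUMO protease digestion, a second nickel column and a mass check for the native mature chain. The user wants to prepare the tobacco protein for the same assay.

**Action:** Reuse the His-SUMO design and follow the existing protocol.

**Reason:** Success with one ortholog is a poor guide when a tag stays on a small mature protein, as it does for imaging. The same attachment can leave one protein active and disable its counterpart, so each fusion needs its own functional test. In this workflow, the protease removes the tag before the seedlings encounter the protein, leaving no added residues to tolerate. Confirm cleavage, mass and folding as for any preparation, then run the usual dose series with a buffer control.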